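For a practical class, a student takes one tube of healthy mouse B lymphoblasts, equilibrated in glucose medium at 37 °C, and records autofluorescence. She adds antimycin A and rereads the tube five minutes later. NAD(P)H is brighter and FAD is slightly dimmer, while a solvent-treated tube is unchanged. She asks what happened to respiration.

NADH accumulates when production exceeds oxidation. Antimycin blocks electron transport while production continues, so NAD(P)H rises and R = FAD/(NAD(P)H+FAD) falls.

Long-standing mitochondrial DNA defects can instead raise R by keeping activated cells near resting NAD(P)H, although labs disagree and anyone studying them should check oxygen consumption. Here, the same healthy cells were read five minutes apart, so no such history separates the readings.

She should therefore calculate R from the medians at each time and subtract before from after. The negative difference indicates reduced respiration, as usual.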